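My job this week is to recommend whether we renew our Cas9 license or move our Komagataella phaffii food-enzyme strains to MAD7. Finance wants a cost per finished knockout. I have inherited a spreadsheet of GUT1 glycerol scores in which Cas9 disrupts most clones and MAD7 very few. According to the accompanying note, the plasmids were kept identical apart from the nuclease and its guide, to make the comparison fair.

If the plasmids are identical, both probably end the nuclease with an SV40 nuclear localization signal. That handicaps MAD7, so these scores could overstate its screening cost by an order of magnitude. I need a better construct before I price anything.

I'll request our human-codon gene and a second human optimization, each built with either SV40 or the host's Set7 signal as a single C-terminal copy. The effects aren't independent, so I want all four. I won't budget on a rescue by Pichia codons, which can ruin both editing and transformation.

For each build, I need total colonies and glycerol scores for 60 random clones, using one shared guide. Set7 is the favorite on slender evidence, and this will check it.

Next we'll try the best build on real production targets, with two guides each. Taking p as the sequenced frameshift frequency, I'll cost ln(0.05)/ln(1−p) clones per target for 95% odds of success. I'll add an allowance for outright failures, since even improved MAD7 may reach far fewer genes. Renewal could still be cheaper.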